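A crystallographer would naturally assume that a purified protein stays as it was when it came off the column. From my reading, some don't. Single and paired molecules slowly interconvert in the refrigerator, until a fraction that once gave crystals is a mixture that won't.

I also read about drug metabolites. A fragile one can be detectable in freshly thawed plasma yet absent after prolonged extraction, probably having decayed into another expected product. The profile still looks respectable. Both workers risk treating an aged sample as though it were the original.

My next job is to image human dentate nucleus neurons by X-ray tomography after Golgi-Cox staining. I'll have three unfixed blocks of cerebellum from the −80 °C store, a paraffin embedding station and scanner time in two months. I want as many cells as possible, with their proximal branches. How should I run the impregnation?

Where does my sample wait while it can still change? In the staining jar, and the faster it changes there, the less of the original I'll see. Intact neurons are my freshly separated protein, or my fragile metabolite. If I warmed the jar to help diffusion, I'd get a few handsome cells and never notice how many had gone.

I can't regenerate them as one can a protein's paired form, and I can't skip the slow step. What helps in this tissue is cold. Previously frozen, unfixed human brain autolyses during warm impregnation, and ice water gives roughly four times as many cerebellar neurons as room temperature, though the gain in my nucleus may differ. I'll cut 3 mm slabs while barely thawed, use chilled solution throughout, and keep the jars iced and dark for 30 days before embedding. Somewhat shorter dendrites are a fair price for more cells and spines.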